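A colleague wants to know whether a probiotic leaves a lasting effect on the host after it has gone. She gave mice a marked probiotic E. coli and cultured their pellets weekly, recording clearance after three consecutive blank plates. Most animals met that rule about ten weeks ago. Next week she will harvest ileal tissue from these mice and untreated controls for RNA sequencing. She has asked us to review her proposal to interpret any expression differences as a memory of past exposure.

Fecal counts measure what an animal sheds, and shedding can become undetectable while bacteria still live in the intestine. Even after two or three months of blank plates, gut contents can sometimes hold 10 to 100 times the fecal detection limit. Her proposed memory could therefore be a response to bacteria that are still present.

She should establish carriage at the harvest. After taking a final pellet from each mouse, she should collect the contents of the proximal small intestine, ileum, cecum and colon into separate tubes with clean instruments. Each sample should be weighed, homogenized, diluted and spread on her usual selective agar. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × sample mass), and entering one colony gives that sample's limit.

Mice with confirmed probiotic colonies in any segment are current carriers and must be analyzed separately. Only mice negative throughout can support the memory interpretation, and only at those sites and limits. Hidden carriage has been documented too narrowly to predict its frequency for her strain, so these plates must supply the answer.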